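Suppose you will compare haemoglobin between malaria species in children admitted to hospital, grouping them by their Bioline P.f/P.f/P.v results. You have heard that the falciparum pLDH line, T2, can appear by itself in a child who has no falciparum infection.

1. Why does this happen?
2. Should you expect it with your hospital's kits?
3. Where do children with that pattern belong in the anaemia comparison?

1. Some *Plasmodium malariae* and *P. ovale* infections give T2 alone on this test, probably because the T2 antibody also binds their pLDH.
2. Findings vary between laboratories, so try your lots on PCR-confirmed infections with those species, alongside falciparum and uninfected controls.
3. Falciparum can give the same pattern, so the cassette cannot place them, and guessing could mix your groups. Treat promptly to cover falciparum and provisionally record "species unresolved". Assign each child to a group only after expert microscopy or four-species PCR.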